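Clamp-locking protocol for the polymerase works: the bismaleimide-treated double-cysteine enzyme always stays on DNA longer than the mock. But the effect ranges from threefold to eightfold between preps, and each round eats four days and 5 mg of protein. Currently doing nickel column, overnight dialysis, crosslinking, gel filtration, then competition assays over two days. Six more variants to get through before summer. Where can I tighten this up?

I'd replace the overnight dialysis with a short reduction and desalting step. The likeliest source of your spread is a variable locked fraction in either sample. Dialysis gives the cysteines all night to oxidize, or leaves reductant that consumes the reagent. A disulfide both blocks crosslinking and may lock the mock, shrinking your apparent effect.

Add EDTA to the nickel eluate, then fresh DTT for 30 minutes at pH 8. Very close pairs may stay bonded in 10 mM, so test 0 to 150 mM once on mock and crosslinked enzyme, whose bridge resists DTT. Use the lowest concentration at which the ratio of their lifetimes plateaus.

Desalt thoroughly into degassed HEPES at pH 7.0 with your usual salt and 1 mM EDTA, and crosslink immediately at a fixed concentration, around 5 to 10 µM. Use bismaleimide freshly dissolved in dry DMSO. Titrate once at 1, 2 and 5 equivalents for an hour, since too much caps the cysteines separately, and quench with 10 mM DTT. Split the mock from the same desalted pool. Preincubate and assay both at your chosen DTT concentration so the mock stays unlocked.

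Measure the linked fraction before committing to assays, using a reducing gel if the species resolve. Intact mass reveals double capping, but cannot readily distinguish a bridge from reagent attached at one end. Also refit your existing curves with two exponentials. A constant slow rate with changing amplitude means variable yield, and you can compare variants by that rate. If the mock is what varies, a slow phase suggests a disulfide. Otherwise, look at assay conditions.

To save protein, crosslink only 0.5 to 1 mg and use an analytical sizing column. A spin desalting column will do once a variant shows no dimers or aggregates. If dissociation takes minutes to a few hours, a plate-based anisotropy chase with labeled DNA and excess competitor could fit the replicates into an afternoon. For slower complexes, keep your present assay and stagger the starts.

Validate the shorter workflow on your current mutant, then purify the six variants in two batches of three and freeze aliquots. Include the same reference prep in every run. Two days per round is a reasonable target.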